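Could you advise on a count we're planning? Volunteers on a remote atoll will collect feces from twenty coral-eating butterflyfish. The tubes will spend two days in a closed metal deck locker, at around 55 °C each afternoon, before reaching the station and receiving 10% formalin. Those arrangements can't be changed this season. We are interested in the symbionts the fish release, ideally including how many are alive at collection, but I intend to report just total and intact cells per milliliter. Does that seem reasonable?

Limit the reported result to total and intact cells, just as you propose. Two days in that locker will kill the symbionts before any fixative reaches them.

With promptly preserved feces, I would urge you to do more. Symbiodiniaceae that go into 10% formalin alive stay golden-brown in trypan blue, while dead ones stain blue, so counting only totals would waste information. However, color reflects their condition at fixation. In your tubes, a cell that left the fish dead and one that died on deck would both be blue, and no control could separate them.

Record the sample and fixative volumes. Homogenize for about five seconds with fumes contained, filter through 120 µm and then 20 µm mesh, and make eight hemocytometer counts of the filtrate. Identify symbionts by size and internal structure, correct for dilution, and treat each fish as one replicate.

Describe the heat exposure in your methods, noting that any cells that disintegrated are missed and that intact does not mean living. Go ahead with your counts, and make no claim about viability at collection.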